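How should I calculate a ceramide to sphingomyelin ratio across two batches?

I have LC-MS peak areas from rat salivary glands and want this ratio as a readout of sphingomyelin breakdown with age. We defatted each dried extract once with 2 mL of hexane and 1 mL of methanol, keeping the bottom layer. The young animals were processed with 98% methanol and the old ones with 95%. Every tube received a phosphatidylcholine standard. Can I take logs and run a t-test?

Best answer: Each of those peak areas reflects both what the gland contained and what stayed in the methanol. Sphingomyelin stays there at either water content, but ceramides increasingly move into the hexane as water rises. Compared with anhydrous methanol, expect about a quarter less ceramide signal at 2% water and less than half remaining at 5%. Your older animals will therefore show a lower ratio even if their glands are identical. A phosphatidylcholine standard cannot correct this, and short ceramides are not reliably spared.

Hold off on the t-test and re-extract reserve tissue from both ages together. Add deuterated ceramide and sphingomyelin standards before extraction. Partition once with 2 mL of hexane and 1 mL of methanol containing exactly 2% water, which already removes most triglyceride. Quantify each class against its own standard, then form the ratio.

Those loss estimates rest on limited evidence from another tissue, so do not use them as correction factors. Check your own recovery by analyzing both layers of a pooled extract.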